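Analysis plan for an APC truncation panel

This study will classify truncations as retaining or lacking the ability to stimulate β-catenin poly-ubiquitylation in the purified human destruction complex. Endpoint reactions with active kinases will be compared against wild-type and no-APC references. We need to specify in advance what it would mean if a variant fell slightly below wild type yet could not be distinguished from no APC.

That outcome will leave residual activity unresolved. A reproducible shortfall from wild type establishes a defect. However, with fully active kinases the two references lie close together, and partly active variants show no clear gain over the lower one.

Classification will therefore use partial GSK3 inhibition, which reduces ubiquitylation more when APC is absent. A pilot will expose both references to vehicle and graded CHIR-99021, and the dose that best separates them will be applied to all compared reactions. For 5 mM ATP and 150 nM AXIN1-kinase complex, the setting will be 5 µM with a 30-minute stop, where wild type should give about sixfold stimulation. Any change in ATP or kinase concentration will trigger a new titration.

The response will be the poly-ubiquitylated share of total β-catenin per lane, divided by that share in the inhibited no-APC reference. Reactions lacking AXIN1-kinase complex will define background. Because the size of the effect could be specific to the drug, ratios will be reported with the dose. Variants reproducibly above one but below wild type will be classed as partly active.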